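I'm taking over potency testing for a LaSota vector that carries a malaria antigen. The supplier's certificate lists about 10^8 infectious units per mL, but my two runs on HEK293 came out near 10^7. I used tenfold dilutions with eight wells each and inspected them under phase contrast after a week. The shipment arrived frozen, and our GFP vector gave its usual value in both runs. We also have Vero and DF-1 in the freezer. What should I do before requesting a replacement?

Thaw the Vero cells and repeat the measurement on adherent monolayers in serum-free VP-SFM. Your stock may be fine. Some vaccine constructs cause so little change in HEK293 that infected wells pass for negative, and eight overlooked wells would account for your whole tenfold shortfall. Your GFP result does not exclude this, because visibility differs between constructs. Leave the DF-1 frozen, as they may display no damage at all.

1. Dispense 15,000 Vero cells into each well in 100 µL of VP-SFM containing glutamine. Prepare three plates, plus three of your usual HEK293 plates.
2. On the following day, remove the medium and add 100 µL from one shared dilution series, made up in each line's medium with 1 µg/mL TPCK-trypsin. Keep your eight replicates, and put equal trypsin in the virus-free wells.
3. Leave the plates at 37°C and examine them on days 4 and 7. On Vero, look for clumps of rounded cells or breaks in the sheet that virus-free wells lack. Learn the appearance from concentrated wells of the malaria construct, whose clumps may be smaller than the GFP vector's.
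4. Apply log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Your last dilution with all wells positive is 10^−x, and S adds up its positive fraction and all later ones. For your tenfold steps d is 1, and V is 0.1 mL.
5. If calls are doubtful, add 100 µL of Alamar blue diluted 1:10 in PBS after final scoring. Four hours later, subtract absorbance at 600 nm from that at 570 nm. Infected wells read low, so place the cutoff beneath every mock.

The preference for Vero is thinly tested and may partly reflect the medium, which is why you are running both. Expect about 35% scatter between plates. If Vero also reads far below the certificate, ask the supplier how they measured it.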